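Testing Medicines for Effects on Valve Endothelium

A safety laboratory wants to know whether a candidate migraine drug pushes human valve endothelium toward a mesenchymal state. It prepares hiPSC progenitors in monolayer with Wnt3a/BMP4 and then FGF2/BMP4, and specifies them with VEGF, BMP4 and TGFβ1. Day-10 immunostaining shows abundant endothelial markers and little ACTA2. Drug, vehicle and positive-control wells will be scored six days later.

Each score arises from two sources: the treatment and whatever the cells would have done anyway. After specification with BMP4 and TGFβ1, the second can dominate. Even cultures with little initial ACTA2 may lose endothelial identity within the dosing period, so a harmful drug can look much like vehicle.

The remedy is to specify with VEGF alone. On day 4, transfer progenitors to Matrigel at 100,000 cells/cm² in E6 containing 100 ng/mL VEGF-165, with 10 µM Y27632 for the first 24 hours. Renew the medium every second day. Maintain that VEGF concentration in both vehicle and drug wells until day 16, since lower doses are unproven. For the positive control, replace VEGF on day 10 with 100 ng/mL FGF2 plus 50 ng/mL TGFβ1.

Laboratories differ in their results and in when drift appears, so qualify each line before testing drugs. At the endpoint, vehicle wells should remain cobblestoned, with PECAM1 and nuclear NFATC1 intact. Even stable cells are less mature than adult valve endothelium, which limits conclusions about patients.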